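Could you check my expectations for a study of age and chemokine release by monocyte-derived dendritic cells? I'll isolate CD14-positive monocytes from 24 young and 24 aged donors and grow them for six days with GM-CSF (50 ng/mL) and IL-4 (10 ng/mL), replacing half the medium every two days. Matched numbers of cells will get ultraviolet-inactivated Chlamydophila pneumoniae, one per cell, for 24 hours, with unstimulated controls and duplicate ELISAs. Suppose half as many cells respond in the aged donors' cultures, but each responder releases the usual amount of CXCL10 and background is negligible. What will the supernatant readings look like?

A supernatant ELISA measures accumulated release, which is the number of responding cells multiplied by output per responder, divided by volume. With matched cell numbers and volumes, halving the responders halves the concentration.

If the study misled despite clean controls and agreeing duplicates, one unseen step could be the six-day differentiation. GM-CSF and IL-4 may erase or create age differences relative to circulating dendritic cells. That could matter for claims about blood cells, but the question concerns monocyte-derived cultures whose response is already specified, so it cannot change this prediction.

Assay saturation could also escape those controls, since duplicates can agree at the top of the curve. Stimulated dendritic cells can release enough CXCL10 to exceed an ELISA's range, which would compress the difference. Ordinary dilution onto the standard curve, with agreement between two dilutions, makes this unlikely to mislead.

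Stimulated supernatants from aged donors should therefore contain about half as much CXCL10 on average as those from young donors, with unstimulated wells near zero and probably some overlap between individuals. The ELISA alone cannot distinguish half as many responders from every responder releasing half as much, which would require intracellular staining or ELISpot.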